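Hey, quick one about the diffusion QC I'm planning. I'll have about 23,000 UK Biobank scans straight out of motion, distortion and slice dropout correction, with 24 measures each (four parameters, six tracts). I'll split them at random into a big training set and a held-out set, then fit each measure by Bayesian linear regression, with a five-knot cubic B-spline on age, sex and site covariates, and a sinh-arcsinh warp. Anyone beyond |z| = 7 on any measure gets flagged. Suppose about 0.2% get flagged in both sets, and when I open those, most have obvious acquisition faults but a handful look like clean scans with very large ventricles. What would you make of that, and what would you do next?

Start with what you'd see if nothing were wrong. With well-calibrated Gaussian scores, 23,000 scans and 24 measures should give essentially nobody beyond |z| = 7, whereas you have about 46. A poorly fitted tail could produce those, and it would do so in both sets, so the matching rates mainly argue against overfitting. But poor fit alone would flag mostly ordinary-looking scans, and yours mostly have visible faults.

These measures respond to water movement in whichever voxels get labelled as the tract. Large ventricles can put CSF in those voxels, through partial volume or misregistration, lowering anisotropy and raising diffusivity. A thin tract beside a ventricle could be largely replaced by fluid, which is ample to give an extreme score from a perfectly acquired scan. That fits your handful, although it doesn't establish abnormal tract microstructure.

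Faults can also hide, because correction repairs some, tract averaging dilutes others, and the warp can absorb moderately heavy tails. That doesn't undermine the ones you've found, but it means 0.2% isn't the prevalence of bad scans.

I'd conclude that the QC is working as intended, catching gross acquisition failures plus a few real anatomical extremes. Next, exclude or reprocess the faulty scans, and check the others against their T1 images, ventricular volumes and tract overlays. Keep those participants, labelled as anatomical outliers, masking any measure that samples the wrong tissue and following the Biobank's guidance on incidental findings. Then refit without the confirmed faults and inspect some scans at |z| of 4–7 to see what the threshold misses.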